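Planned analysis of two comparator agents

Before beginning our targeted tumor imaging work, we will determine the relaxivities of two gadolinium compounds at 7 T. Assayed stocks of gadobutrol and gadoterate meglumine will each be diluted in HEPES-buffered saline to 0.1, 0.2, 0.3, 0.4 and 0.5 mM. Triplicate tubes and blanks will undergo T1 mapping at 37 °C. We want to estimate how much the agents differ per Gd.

We will regress 1/T1 on Gd concentration for each agent and take the slope as its relaxivity. Such a short series would be inadequate for peptide conjugates, which can assemble at higher concentrations and thereby relax water more efficiently. Both agents here are small, peptide-free chelates that do not appreciably self-associate in submillimolar solution, so the planned range is sufficient.

After routine inspection of residuals, we will report one r1 per agent and the difference between them, each with a 95% confidence interval. These estimates will apply to this buffer at 7 T and 37 °C.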